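Living things bring their recent past into an experiment, however uniform the test. C57BL/6J mice, for example, learn to fear a tone more readily after watching others receive it with a shock. Yet observers housed alone from the day before watching later freeze less than those kept with cagemates. Nobody knows why, but a housing choice shows up in the behavioural score.

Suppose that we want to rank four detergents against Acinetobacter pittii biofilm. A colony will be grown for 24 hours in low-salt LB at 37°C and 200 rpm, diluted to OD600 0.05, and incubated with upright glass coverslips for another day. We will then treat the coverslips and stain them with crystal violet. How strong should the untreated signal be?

Only the final stage of this plan is designed around the measurement, although states acquired earlier can persist into it. The starter flask corresponds to the home cage, and dilution equalises cell density without equalising experience.

The mice cannot tell us which history favours attachment. That comes from the related A. baumannii, whose static starters give much more biofilm on glass at 24 hours than shaken ones at the same OD. We should therefore suspect a modest signal here, with little room to separate detergents.

Since the benefit is unestablished in A. pittii, grow at least three independent starters each way for 24 hours. Mix the static ones only at harvest, dilute all to 0.05, and compare blank-corrected staining. If standing cultures give more, use them for every detergent.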